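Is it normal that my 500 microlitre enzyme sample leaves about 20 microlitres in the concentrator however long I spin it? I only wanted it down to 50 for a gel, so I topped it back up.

Yes, that is normal. Most centrifugal concentrators have a dead stop, a small pocket below the membrane that keeps the sample from spinning dry, and about 20 µL is typical for a 500 µL device.

Topping it back up to 50 µL was the right thing to do, and leaves you with roughly a tenfold concentration, assuming good recovery. Pipette it gently up and down, rinsing the membrane without scratching it, since protein collects there. If your device allows an inverted recovery spin, about two minutes at 1,000 g will collect the last drops. Unless it looks cloudy, go ahead with the gel, loading about 1 to 5 µg per lane for Coomassie.

Next time, check the volume every few minutes and stop near 50 µL, or remove the 20 µL and use 30 µL of buffer as a rinse before pooling the two.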